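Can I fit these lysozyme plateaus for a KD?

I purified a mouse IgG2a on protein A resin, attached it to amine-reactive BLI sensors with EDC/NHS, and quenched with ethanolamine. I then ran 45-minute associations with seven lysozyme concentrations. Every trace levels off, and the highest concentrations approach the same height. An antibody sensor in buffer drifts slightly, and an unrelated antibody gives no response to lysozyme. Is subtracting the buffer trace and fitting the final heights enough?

Yes, that is the right analysis for your setup.

Long associations need extra care when the antibody is held on the sensor by protein A or an Fc receptor. Some antibodies come off those surfaces faster after binding antigen. A buffer reference misses the extra loss, and the trace can flatten before binding is complete.

You used protein A only for purification. On the sensor, your antibody is held by covalent amide bonds, so lysozyme binding has no capture interaction to loosen. Your buffer sensor is a suitable measure of drift, and you do not need a separate release test.

Align the baselines, subtract the buffer trace, and average the flat end of each association to obtain Req. Then fit Req = Rmax·C/(KD + C), where C is the lysozyme concentration and Rmax is the saturating response. As with any steady-state fit, check that loading was comparable, that your concentrations bracket the fitted KD, and that the residuals show no trend. Report the KD with its uncertainty from replicate runs.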